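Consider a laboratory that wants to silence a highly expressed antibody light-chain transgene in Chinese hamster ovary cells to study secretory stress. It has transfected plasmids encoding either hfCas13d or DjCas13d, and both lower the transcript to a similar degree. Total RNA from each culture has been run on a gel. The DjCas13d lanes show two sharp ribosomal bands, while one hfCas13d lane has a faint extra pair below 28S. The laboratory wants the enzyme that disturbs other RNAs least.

The choice should rest on how well each enzyme spares an untargeted reporter. Ribosomal fragments may reflect a substrate preference of CasRx and its derivatives, including hfCas13d. DjCas13d can leave rRNA whole while dysregulating hundreds of genes, so the gel can reverse the true order and should disqualify neither candidate.

Place both enzymes in the same backbone with mCherry. Transfect three or four replicates of each with a light-chain guide and with a non-targeting guide, using matching spacers and each ortholog's own direct repeat. At 48 hours, measure knockdown and record fluorescence at fixed exposure. For each enzyme, calculate:

Retention = (targeting signal − background) / (non-targeting signal − background)

At comparable knockdown, prefer the retention nearest one. The enzyme-by-guide interaction in a two-way ANOVA tests whether the difference exceeds replicate variation.

The cleaner enzyme is expected to be hfCas13d, although it may still dim the reporter. The evidence is narrow and comes from human and mouse cells, so confirm an important choice in hamster cells by triplicate RNA-seq against each enzyme's own control.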